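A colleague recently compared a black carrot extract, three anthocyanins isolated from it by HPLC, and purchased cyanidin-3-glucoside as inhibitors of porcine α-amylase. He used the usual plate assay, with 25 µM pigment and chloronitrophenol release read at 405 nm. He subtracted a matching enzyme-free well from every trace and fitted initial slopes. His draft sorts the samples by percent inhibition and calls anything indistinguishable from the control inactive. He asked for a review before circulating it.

The rule for calling samples inactive is the weak point. Black carrot preparations, HPLC isolates included, can raise apparent chloronitrophenol release enough to erase the roughly 10–25% inhibition expected at this dose. His blanks cannot rescue this. One unproven explanation is that co-purified material enhances the product's absorbance, and blanks contain no product. Rates matching the control are inconclusive, and faster ones are a warning. Experience differs among labs, so he should check his own samples as follows.

1. Hold the pigments at assay pH for an hour. Keep optical work at or below about 50 µM, above which their color swamps the signal.
2. Prepare chloronitrophenol standard curves with and without each sample at matched pH. Where slopes differ, convert rates with the matching slope. This is not a validated remedy, so the remaining steps matter most.
3. Load an isothermal titration calorimeter with about 1 mM substrate, with or without 100 µM pigment, and equilibrate at 37 °C.
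4. Inject enzyme once, to about 5 nM. Record baseline-corrected power P(t) back to baseline, adjusting the enzyme amount across the series so that inhibited runs finish.
5. Integrate for cumulative heat Q(t) and total heat Qtot. From the starting substrate concentration S0, calculate v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot).
6. Plot v against S. Inhibition lowers initial power and lengthens the reaction, while total heat should stay near the control's.
7. Verify anthocyanin concentrations, and compare all samples with cyanidin-3-glucoside using the same dose, enzyme, substrate and pH.
8. Repeat at 25 µM to distinguish interference from a dose effect. If inhibition there is visible only calorimetrically, rebuild the ranking from those rates.

His absorbance value for the purchased monoglucoside is probably sound, and some isolates may truly be inactive. The revised draft can rank samples at one concentration, but cannot derive inhibition constants or a mechanism from it.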